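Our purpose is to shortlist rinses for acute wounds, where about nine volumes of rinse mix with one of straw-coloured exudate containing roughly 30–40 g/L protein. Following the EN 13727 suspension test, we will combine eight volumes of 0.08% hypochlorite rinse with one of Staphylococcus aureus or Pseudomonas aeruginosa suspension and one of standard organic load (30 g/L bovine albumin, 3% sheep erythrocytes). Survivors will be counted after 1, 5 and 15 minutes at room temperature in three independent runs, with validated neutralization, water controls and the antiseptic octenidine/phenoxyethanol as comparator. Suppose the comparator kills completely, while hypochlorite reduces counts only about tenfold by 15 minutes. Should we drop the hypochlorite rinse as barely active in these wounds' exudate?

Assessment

Hypochlorite is consumed as it reacts with protein, so we need to compare supply with demand. A 0.08% sodium hypochlorite solution is about 11 mM, giving roughly 8.6 mM in the test and 9.7 mM in the wound. Albumin ends up at 3 g/L, against 3–4 g/L protein in the diluted exudate, so that part of the load is a fair match.

That albumin is about 45 µM. If each molecule consumes one or two hundred oxidant molecules through its sulfur groups, amines and aromatic rings, demand is roughly 4.5–9 mM. We are therefore near the point where free chlorine runs out, and a modest extra demand could turn rapid killing into the slow action of leftover chloramines.

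This makes the erythrocytes important. At a final 0.3% they look negligible, but red cells are about one third haemoglobin, so they add around 1 g/L protein, along with haem and glutathione. Straw-coloured exudate contains few red cells. Our test would offer about 2.2 mmol of oxidant per gram of protein, whereas these wounds would offer 2.4–3.2. That gap would matter little with a large excess of oxidant, but here it could decide whether any remains.

Would the controls reveal this? Validated neutralization excludes continued killing after sampling, and water controls account for spontaneous death, but neither checks whether the load is realistic. Octenidine disrupts membranes and is not used up by the same reactions, so its success cannot settle the question. Room temperature may slow killing somewhat, though warming would not restore spent chlorine.

We should not drop the rinse on this result alone. There is a credible risk that the red cells make it look worse than it would in these wounds, although our rough arithmetic cannot promise that it would pass without them. We should repeat the comparison at nine to one in pooled straw-coloured exudate, or cell-free serum diluted to matching protein, and drop the rinse if killing remains poor there.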